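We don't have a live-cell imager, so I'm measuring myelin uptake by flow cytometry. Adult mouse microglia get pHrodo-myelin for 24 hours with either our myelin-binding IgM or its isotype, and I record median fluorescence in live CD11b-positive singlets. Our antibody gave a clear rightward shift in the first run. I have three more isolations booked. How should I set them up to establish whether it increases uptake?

Add a sample that receives cells, myelin and antibody buffer alone to every isolation. Your shift could reflect the isotype moving left, because control IgM can reduce uptake over 24 hours. A cytometer would register that just as an imager would.

Use equal IgM concentrations, remove any azide and match the buffers. Keep harvesting, gates and detector settings constant. Subtract the median of cells given no myelin from each sample's median. Those cells supply background only and cannot replace the buffer condition.

Within each isolation, divide antibody by buffer, isotype by buffer and antibody by isotype. Take logs, calculate 95% intervals across the three isolations and exponentiate. Your replicates are isolations, however many events you collect.

Increased uptake requires an antibody-to-buffer interval entirely above 1. The antibody-to-isotype interval must then clear 1 as well to support specificity. Present the isotype-to-buffer ratio alongside them so readers can see any suppression.

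The evidence for this effect is still thin, and your control may be neutral. If it shifts away from buffer, test an additional nonbinding IgM.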